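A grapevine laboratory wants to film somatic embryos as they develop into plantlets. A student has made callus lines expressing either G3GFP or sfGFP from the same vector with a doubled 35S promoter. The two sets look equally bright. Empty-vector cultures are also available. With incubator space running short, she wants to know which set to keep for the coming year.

Fluorescent proteins that match in callus can differ once cells differentiate. In cotton somatic embryos, G3GFP becomes pale while sfGFP and Clover retain their brightness.

**Question 1. Can she choose from her present images?**

No, because they precede the stages she wants to film. sfGFP is the better first guess, but the cotton pattern is qualitative and comes from one cultivar. G3GFP is useful in other crops, so grapevine needs its own check.

**Question 2. What should she measure?**

She should take several independent lines of each through regeneration, holding imaging settings constant. For callus, matched embryo stages and young organs, she calculates R = (G3GFP signal − background) / (sfGFP signal − background), using equivalent empty-vector tissue as background. She keeps a reporter that remains clearly visible throughout.

**Question 3. Would faint embryos mean that the promoter had switched off?**

They would not establish that. Doubled 35S can be strong in four-month cotton embryos. If sfGFP stays bright and R falls across lines, she should suspect G3GFP. If both fade, she should examine the promoter or tissue.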